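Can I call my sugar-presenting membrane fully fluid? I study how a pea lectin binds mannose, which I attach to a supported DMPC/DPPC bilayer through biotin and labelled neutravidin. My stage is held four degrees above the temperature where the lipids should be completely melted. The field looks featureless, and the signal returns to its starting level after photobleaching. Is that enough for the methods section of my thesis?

You have shown that the fluid is connected. So near melting, attaching neutravidin may itself create gel domains below optical resolution, and anchors simply detour around them. Take atomic force microscopy images about 3 µm wide at your stage temperature, first without neutravidin and then after an hour at your usual loading. Newly appearing patches are the warning sign. Also compare bleach half-times with a matched, fully fluid bilayer, keeping spot size fixed. Modest but repeatable slowing suggests obstacles. Evidence for this effect is narrow, so let your own paired images guide the wording.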